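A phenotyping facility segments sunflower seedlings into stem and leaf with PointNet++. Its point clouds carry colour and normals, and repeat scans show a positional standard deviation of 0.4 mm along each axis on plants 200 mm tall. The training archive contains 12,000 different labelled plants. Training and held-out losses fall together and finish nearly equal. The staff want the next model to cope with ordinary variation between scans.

Use ordinary jitter matched to the scanner. A recorded coordinate is x = s + e, where s is the true position and e is measurement error. Dividing by height H gives an error spread of σ = SD(e)/H = 0.4/200 = 0.002.

With only a few dozen plants, a network can probably memorise s despite such small perturbations, so shape-destroying noise around 0.04 to 0.11 deserves testing. Here, 12,000 plants supply abundant variation in s, and the matching losses show no overfitting to correct. Add Gaussian noise with σ = 0.002 to the scaled training coordinates and validate normally.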